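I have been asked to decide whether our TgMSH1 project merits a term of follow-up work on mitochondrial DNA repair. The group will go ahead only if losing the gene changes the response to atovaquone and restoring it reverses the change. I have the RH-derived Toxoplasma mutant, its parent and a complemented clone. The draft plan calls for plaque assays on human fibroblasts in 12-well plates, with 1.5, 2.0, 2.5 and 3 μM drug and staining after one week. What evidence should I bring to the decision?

I should bring survival figures from treated wells fixed at about day 12. After one week in 3 μM atovaquone, both mutant and parent leave empty wells, and we could drop the project on the false conclusion that the gene makes no difference. By day 12, I expect about two-thirds survival for the mutant and roughly one-sixth for the parent. The survivors are probably multiplying slowly under the drug.

My steps will be these.

1. I will add 500 parasites per well to confluent fibroblasts and allow 4–5 hours for invasion. All three strains will run together, with replicates and spare treated wells.
2. I will replace the medium with each atovaquone dose or matched solvent and leave it on until fixation.
3. To guard against merged plaques, I will put the solvent wells on their own plates and fix them while they are countable.
4. On days 5–7, I will examine the spares at high magnification. A well with no plaques can still hold clusters of healthy-looking vacuoles.
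5. At about day 12, I will fix the treated wells of every strain together in 100% methanol, stain with crystal violet and count. My report will give the fixation days for both drug and solvent plates.
6. For each strain and dose, I will calculate percent survival as 100 × plaques in drug / plaques in that strain's solvent wells.
7. I will retest survivors from an unfixed well to check whether the assay selected resistant variants.

The parent makes some late plaques too, so merely finding plaques in the mutant's wells will not satisfy our criterion. I need the difference in percent survival. I will recommend the follow-up work if the mutant clearly exceeds the parent at day 12 and the complemented clone falls back toward the parent's level.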